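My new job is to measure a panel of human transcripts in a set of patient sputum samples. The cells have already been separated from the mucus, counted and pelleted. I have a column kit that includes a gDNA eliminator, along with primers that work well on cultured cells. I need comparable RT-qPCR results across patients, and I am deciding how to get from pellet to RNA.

Homogenising the human cells will not suffice. Sputum bacteria probably survive lysis, carrying DNA past the eliminator and inflating my RNA readings, and repeated DNase would degrade the RNA. I will vortex about a million cells in 350–600 µL of RLT Plus with 0.5 and 1.0 mm ceramic beads for 5 minutes, spin at 12,000 × g for 1 minute, and put the supernatant through the eliminator before purifying without DNase. Evidence is limited, so I will compare splits with and without beads by universal bacterial PCR, omitting reverse transcription.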